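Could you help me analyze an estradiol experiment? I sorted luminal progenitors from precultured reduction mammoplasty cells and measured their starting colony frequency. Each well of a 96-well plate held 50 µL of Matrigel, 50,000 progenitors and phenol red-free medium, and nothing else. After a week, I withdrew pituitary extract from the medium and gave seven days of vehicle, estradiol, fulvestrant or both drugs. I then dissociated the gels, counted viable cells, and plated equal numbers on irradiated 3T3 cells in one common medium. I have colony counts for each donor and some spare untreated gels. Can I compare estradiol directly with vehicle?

Yes, the direct comparison is appropriate. Fibroblasts cause trouble when they share the gel during treatment, because they raise progenitor frequency on their own and can conceal most of the hormone's effect. Your cells were treated alone, at a density where they generally persist. They met the 3T3 cells only in the colony assay, where feeders belong and were the same for all arms. Go ahead as planned.

1. Divide colonies by epithelial cells plated to obtain each frequency, and average replicate dishes within each donor and arm.
2. Calculate the estradiol-to-vehicle ratio for each donor. Summarize the log ratios with a confidence interval, treating donors as the independent replicates.
3. Compare vehicle with the starting frequency. They should be similar, and a large rise would suggest background stimulation.
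4. Confirm that fulvestrant cancels any estradiol gain. If that arm drops below vehicle, examine viability and the fulvestrant-only arm, since Matrigel may carry residual estrogen.
5. Multiply final frequency by cells recovered, then divide by the product of starting frequency and 50,000 cells per well harvested. This tells you whether progenitors increased in number as well as in proportion.
6. Move the spare gels into phenol red-free medium with 5% charcoal-stripped serum for 48 hours. Add estradiol or vehicle for 24 hours, then assay PGR, GREB1, H19 and ESR1 as a set. If you have enough gels, consider a seven-day treatment sample as well.

PGR normally responds in cultures of healthy breast cells, but it does not do so in every lab's hands. Unchanged PGR and TFF1 would not be enough to discard a donor.

A rough doubling of frequency is plausible, although support for that figure is limited and findings vary between labs. Let your own donor ratios and antagonist controls establish whether the response holds in your cultures.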